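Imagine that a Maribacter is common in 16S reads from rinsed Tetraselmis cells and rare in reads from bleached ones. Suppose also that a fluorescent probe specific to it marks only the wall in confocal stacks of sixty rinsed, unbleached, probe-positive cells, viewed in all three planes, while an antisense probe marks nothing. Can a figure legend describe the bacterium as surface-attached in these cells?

Begin with how each observation arises. Rinsing removes loose bacteria, so the rinsed library draws on those inside the cells plus those firmly attached. A taxon's share is its reads divided by all reads in that library. After bleaching, its share depends on how much of its DNA is recovered relative to everything else that remains. The two shares have different denominators, so their ratio cannot give the fraction living inside.

Nor does a steep drop mean that this fraction is zero. The chlamydial symbiont of Cladocopium becomes scarce in bleached samples even though some of it is intracellular. With reads alone, the position of this Maribacter would therefore remain open.

A probe signal arises differently. It comes from the place where the bacterium sits, the antisense control checks for nonspecific binding, and orthogonal views separate the wall from the interior. Here that evidence covers sixty positive cells untouched by bleach, and every signal lies on the wall.

The location thus follows directly from the images. Write "surface-attached in the cells examined" in the legend.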